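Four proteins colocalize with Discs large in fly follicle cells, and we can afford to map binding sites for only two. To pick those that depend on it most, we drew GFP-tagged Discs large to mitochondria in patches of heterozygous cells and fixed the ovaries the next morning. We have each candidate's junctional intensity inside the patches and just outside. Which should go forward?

The ranking depends on what the inside-to-outside ratio contains. Suppose a partner starts at junctional intensity J, loses a fraction f, and has a fraction q of that loss still unrepaired at fixation. Its signal is J(1 − fq). If bordering cells are missing a fraction g, then:

Ratio = (1 − fq)/(1 − g).

You want f, but the ratio approaches one whenever recovery is complete or the neighbors suffer equally. An overnight sample could thus rank your best candidate last. The untagged allele does not guarantee a small f, since trapping one pool can break up shared complexes. Nulls cannot supply f either, as they may have adapted.

Bring q close to one by inducing quickly and fixing at once, then hourly. Bring g close to zero by profiling junctional and cytoplasmic signal outward on each side and taking reference cells at baseline. Rank by peak 1 − ratio, averaged per animal.

These effects are known from wing Dishevelled and may differ here, so confirm your two choices by protease cleavage.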